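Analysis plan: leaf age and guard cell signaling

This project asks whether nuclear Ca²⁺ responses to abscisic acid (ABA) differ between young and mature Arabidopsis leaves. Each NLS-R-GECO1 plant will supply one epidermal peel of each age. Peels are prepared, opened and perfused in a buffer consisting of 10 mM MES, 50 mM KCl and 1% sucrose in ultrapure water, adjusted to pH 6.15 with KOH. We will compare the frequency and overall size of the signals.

Standard practice is to record the baseline in the buffer used for opening, which can mislead when that buffer supplies calcium. As little as 20 µM CaCl₂ can generate nuclear fluctuations that pass for hormone responses, despite 50 mM KCl. Our recipe contains no added calcium at any point before or during ABA treatment. That source of background is absent, so we will use one buffer for opening, baseline and stimulation, as usual.

Acquisition will proceed in four steps.

1. Illuminate the peels for three hours, and confirm that the stomata have opened.
2. Mount each peel under continuous flow of the same buffer, and acquire 30 baseline frames, one every ten seconds.
3. Introduce 20 µM ABA in that buffer and continue imaging for 45 minutes. Give separate peels of each age the vehicle alone, to reveal any effect of the solvent or valve change.
4. Close the run with 100 mM CaCl₂ for five minutes. Exclude nuclei that remain silent throughout, including this step, because their sensor cannot be shown to work.

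Analysis will follow in four more.

5. Inspect the movies for focus drift before extracting the fluorescence, F, of each nucleus.
6. Normalize as y = (F − F₀)/F₀, taking F₀ as the average over the baseline frames.
7. Score excursions that rise and fall by 0.5 or more, after verifying that noise in the vehicle traces lies well below this value. Integrate the treatment period by summing (y₁ + y₂)(t₂ − t₁)/2 for adjacent frames.
8. Average counts and areas per peel, then compare young and mature leaves as pairs from the same plant.

Activity above the matching vehicle control will be interpreted as a response to ABA.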